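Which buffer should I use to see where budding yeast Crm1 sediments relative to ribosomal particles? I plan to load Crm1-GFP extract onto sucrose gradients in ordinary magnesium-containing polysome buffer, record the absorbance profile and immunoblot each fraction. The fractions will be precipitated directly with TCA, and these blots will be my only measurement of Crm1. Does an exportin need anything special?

Keep the magnesium in both the lysate and the gradient. You are locating Crm1 relative to ribosomal particles, so those particles must stay intact.

Crm1 does need special care in pulldowns. There, Tris/acetate/magnesium/Triton buffer can yield the bait without its known 20S and 27S cargoes, and the first thing to try is phosphate/NP-40 buffer with EDTA, fluoride and vanadate. Your fractions go straight to precipitation, however, with no bead capture or washing, and some Crm1 remains in 80–90S complexes in ordinary polysome buffer. Bringing in the EDTA recipe would dissociate ribosomes and spoil the profile you need as a reference.

Prepare the extract cold, run the gradient, and collect fractions while recording absorbance. Load equal proportions of each fraction and align the Crm1 blot with the 40S, 60S and 80S peaks. Describe any overlap as cosedimentation, since a shared position alone does not establish binding. Go ahead with your polysome buffer as planned.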